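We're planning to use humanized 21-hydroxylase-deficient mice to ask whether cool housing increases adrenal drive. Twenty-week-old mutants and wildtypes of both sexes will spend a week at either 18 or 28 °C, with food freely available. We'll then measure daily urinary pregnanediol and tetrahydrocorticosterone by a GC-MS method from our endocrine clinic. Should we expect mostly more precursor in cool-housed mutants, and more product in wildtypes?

That is plausible at the gland, but you will observe it through breakdown products selected for humans. Extra secretion shows up in such an assay only if the animal sends it down the routes being watched, and those routes vary among species.

In mice, accumulated progesterone undergoes extensive hydroxylation, so pregnanediol may or may not register a rise. There is also a sex difference to allow for: under ordinary housing, tetrahydrocorticosterone distinguishes genotypes in females but cannot be detected in males, even wildtypes. You could get flat results and wrongly decide that temperature has no effect, or affects only females.

For precursor excess in both sexes, follow tetrahydroprogesterone with three additional hydroxyls, probably at 6, 11 and 16. Find it beforehand by comparing full scans of mutant and wildtype urine within each sex. Calculation puts its methyloxime-trimethylsilyl ions at m/z 683, 652 and 562, but check the rest of the spectrum and the retention index too. Greater adrenal drive should raise it in mutants, although that remains untested, so pair it with plasma progesterone at both temperatures and keep tetrahydrocorticosterone as a secondary measure in females.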